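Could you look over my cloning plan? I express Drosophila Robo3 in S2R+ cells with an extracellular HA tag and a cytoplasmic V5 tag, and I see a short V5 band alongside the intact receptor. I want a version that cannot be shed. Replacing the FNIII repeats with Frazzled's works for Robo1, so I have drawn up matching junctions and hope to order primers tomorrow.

Locate Robo3's own cut before designing the mutant. In culture, the Frazzled replacement fails to protect Robo3 and costs it detectable binding to RPTP69d, which boosts its surface level.

Size your deglycosylated HA and V5 fragments against truncations, then try small deletions or substitutions around the inferred site. At comparable expression, keep those that lower both HA in the medium and the V5 ratio of fragment to fragment plus intact receptor. They must also co-precipitate Slit and RPTP69d and show the normal RPTP69d-driven rise in surface-to-total signal. No such mutant is validated yet, so build several.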